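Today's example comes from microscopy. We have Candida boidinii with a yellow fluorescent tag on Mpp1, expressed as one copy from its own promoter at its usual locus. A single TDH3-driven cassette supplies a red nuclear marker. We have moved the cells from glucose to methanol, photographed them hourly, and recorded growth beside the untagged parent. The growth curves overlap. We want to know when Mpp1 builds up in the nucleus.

Now, seeing TDH3 and Mpp1 in one genotype should make you check which promoter drives which gene. If a lone TDH3 cassette were the cell's entire source of Mpp1, it would miss the large rise that methanol normally triggers. You would expect weak target expression and no growth on methanol in this species, and you would need to try several copy numbers while watching formaldehyde.

But what does TDH3 drive here? It drives the red marker. Mpp1 still has its own promoter and its usual copy number, so we can get on with the images.

Use the red channel to outline each nucleus. Measure the yellow intensity inside that outline, keeping exposure settings fixed and excluding saturated pixels. Subtract the background from untagged cells at the matching time. Then average within each independent culture and plot those averages against time. The rise in that curve tells you when tagged Mpp1 accumulates, with the usual allowance for the time a fluorescent protein takes to mature.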